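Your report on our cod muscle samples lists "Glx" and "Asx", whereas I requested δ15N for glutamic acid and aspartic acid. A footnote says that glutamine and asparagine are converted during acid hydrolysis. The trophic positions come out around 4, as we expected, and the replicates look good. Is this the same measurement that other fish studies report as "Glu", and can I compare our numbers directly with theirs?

Yes, it is the same measurement. Acid hydrolysis converts glutamine to glutamic acid, so the "Glu" in other studies of hydrolysed fish muscle is the same combined pool that we call Glx. Likewise, their "Asp" is our Asx. With good replicates and a trophic position around 4, which is reasonable for cod, nothing here needs correcting or rerunning.

You can compare your results with theirs, with three routine checks:

1. Use the same equation and constants. Many studies use a beta of 3.4‰ and a trophic discrimination factor of 7.6‰, but others use lower factors, which can raise a cod's position by half a level or more. Ideally, recalculate from their published Glu and Phe values.
2. Across regions, compare trophic positions or the Glx minus Phe difference, because raw δ15N values also reflect the local baseline.
3. Check that their values were calibrated to air using amino acid standards. Differences of around 1‰ can arise between laboratories, so avoid reading much into gaps of 0.2 in trophic position.

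For your methods, you could write: "Glutamine and asparagine were converted to glutamic acid and aspartic acid during hydrolysis, and the combined pools are reported as Glx and Asx."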